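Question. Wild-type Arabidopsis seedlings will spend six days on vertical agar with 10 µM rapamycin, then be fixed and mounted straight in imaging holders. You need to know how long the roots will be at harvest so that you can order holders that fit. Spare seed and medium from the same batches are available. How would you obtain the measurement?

Model answer. Batch variation is the usual concern with a pilot, but the materials here are identical.

A treatment followed by a long delay raises another issue, because effects that subside are underestimated afterwards. In worm embryos, a DNA-unwinding enzyme that assembles but stays inactive can be gone by mitosis, and so seem never to have assembled. Similarly, rapamycin inhibition can fade within two days, possibly by precipitation, so comparing sensitivities calls for daily growth relative to solvent controls.

That error arises only when the final state is used to infer the earlier effect. A holder must fit the final root, including any growth made after recovery.

A single endpoint is therefore right. Grow several replicate plates as planned, scan with a ruler on day six, trace the whole roots, and order holders that comfortably take the longest.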